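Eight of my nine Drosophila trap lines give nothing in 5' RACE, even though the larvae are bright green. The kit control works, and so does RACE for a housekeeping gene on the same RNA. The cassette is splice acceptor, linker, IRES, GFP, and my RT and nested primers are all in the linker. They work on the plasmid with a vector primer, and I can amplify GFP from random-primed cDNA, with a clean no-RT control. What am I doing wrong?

My best bet is that the linker is being spliced out of the mature transcript, taking all your primer sites with it. If the upstream exon joins a cryptic acceptor late in the linker or within the IRES, you can still get GFP. The plasmid control works because it's unspliced, and your other controls show that the RNA and chemistry are sound. Commonly used mammalian viral IRESs also work poorly in flies, so screening for bright larvae may have favoured splices that bypass yours.

Test this on your existing random-primed cDNA. Pair a reverse primer in GFP with forward primers in the linker, at intervals along the IRES, and at the start of GFP. Include the plasmid and your one successful line. If the eight give products only with the more downstream primers, you've bracketed the splice site.

The fix is to move the RACE primers into GFP, which you know is transcribed. Put the RT primer about 300 bases into the coding sequence, with outer and nested antisense primers at roughly 200 and 100. Make new cDNA from 1 µg of RNA and allow three minutes for PCR extension, in case much of the IRES remains. If your kit's chemistry permits, use a thermostable reverse transcriptase at 50 to 55 °C to get through its structure. Sequence even unexpectedly short bands, since those may show both the trapped exon and the acceptor actually used.

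If the linker turns out to be present, the likelier problem is a long or structured upstream sequence, so try hotter reverse transcription and longer extension. If the transcripts instead begin inside the cassette, you may have enhancer traps driven by a cryptic promoter.

In either case, inverse or splinkerette PCR from the transposon ends will map the insertions without depending on the RNA.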